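A protease stability assay is meant to measure how much peptide remains uncut. If the mass spectrometer follows only the original mass, however, intact molecules that become oxidised are scored as destroyed. Any instrument tuned to one version of its target can confuse alteration with loss.

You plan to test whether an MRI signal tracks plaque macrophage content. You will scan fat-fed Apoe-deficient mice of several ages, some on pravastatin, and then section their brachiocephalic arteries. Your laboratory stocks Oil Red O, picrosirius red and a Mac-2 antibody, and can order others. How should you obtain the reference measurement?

The reference must span cells in different states, and a narrow label will omit some of them. Match the parts:

- All uncut peptide corresponds to all macrophages.
- The monitored mass corresponds to Mac-2 (galectin-3).
- Oxidised peptide corresponds to macrophages without galectin-3.

You also need to know that the labelled share falls as plaques advance and rises with statins. Old, untreated mice would be undercounted most, so a faithful MRI signal might be rejected.

Mac-2 identifies only a variable subset, so use CD68 as the reference total. Co-stain for galectin-3 and nuclei, and count the entire plaque in three to five sections per mouse. Compare MRI with the CD68 count, and list separately the fraction of CD68-positive cells that are Mac-2-positive.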